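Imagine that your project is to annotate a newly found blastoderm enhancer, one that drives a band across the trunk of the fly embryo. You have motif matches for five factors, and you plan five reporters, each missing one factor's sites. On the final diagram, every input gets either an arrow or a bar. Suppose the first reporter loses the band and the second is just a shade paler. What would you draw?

Hold off on the arrows. In even-skipped stripe 2+7 reporters, mutating predicted Caudal sites kills stripe 2 and mutating Hunchback sites slightly weakens it, yet mutating both revives it. Those Caudal-site sequences block Hunchback repression. Your enhancer may or may not do likewise, so combine the band-killing mutation with one in sites for a factor present there that represses elsewhere. Compare wild type, both singles and the double at one insertion site. If the second mutation restores the band without boosting the intact enhancer, draw your first sequences as blocking a repressor.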